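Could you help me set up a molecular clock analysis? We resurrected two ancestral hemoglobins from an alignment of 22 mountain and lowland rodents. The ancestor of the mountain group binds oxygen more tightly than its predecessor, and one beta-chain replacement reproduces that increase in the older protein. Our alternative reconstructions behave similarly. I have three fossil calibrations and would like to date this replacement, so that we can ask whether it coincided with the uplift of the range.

First establish which branch to date. Your mutant shows what the replacement can do, but several mountain lineages could have acquired it later, and 22 species may make that look like one early event. Your alternative reconstructions share this bias.

Add every usable sequence, especially early offshoots within each lineage and close lowland relatives. Rebuild the tree and ancestors, inspect the site's posteriors and count its gains. If one origin stays put as sampling grows, retest it in the updated older protein and date that branch. If early offshoots lack the residue while separate nested groups carry it, suspect convergence and compare each supported gain with the uplift separately.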